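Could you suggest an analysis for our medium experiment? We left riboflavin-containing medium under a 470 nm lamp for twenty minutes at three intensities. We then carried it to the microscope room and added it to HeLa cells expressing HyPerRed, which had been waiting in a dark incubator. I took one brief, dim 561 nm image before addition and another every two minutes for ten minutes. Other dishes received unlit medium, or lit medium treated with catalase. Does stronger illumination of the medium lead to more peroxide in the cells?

Divide each cell's fluorescence by its own value before the addition, and read a rise as sensor oxidation. This removes differences in expression, which would otherwise dominate your comparison.

That reading becomes unsafe when blue light falls on HyPerRed itself for minutes. Bleaching can then outweigh brightening, and the traces must be divided by those of the insensitive C199S variant at each intensity and time. Your lamp, however, shone on the medium before it met the cells. The sensor received only six dim exposures, identical in every group, so the ordinary analysis applies.

1. Outline the cells, subtract background, and take each cell's median fluorescence in every frame. Measure background separately in each frame, since changing the medium can change it.
2. Calculate f(t) = F(t)/F(before) for each cell.
3. Average within each dish, then plot the mean and its uncertainty across dishes for each lamp intensity. Show unlit medium on the same axes to reveal any effect of the addition itself.
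4. Compare the groups at a time chosen in advance, using independently treated dishes as replicates. If stronger illumination delivers more peroxide, its trace should lie higher.
5. Examine the catalase dishes. Catalase destroys hydrogen peroxide, so a response caused by peroxide in the medium should shrink toward the unlit value.
6. Add a known peroxide dose to a spare dish to confirm that the sensor responds with your imaging settings.

Report the results as relative changes in fluorescence, since they do not give concentrations. HyPerRed can brighten only about twofold, so two groups near that ceiling may look alike despite receiving different doses. If that happens, dilute both media equally with unlit medium and repeat the comparison.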